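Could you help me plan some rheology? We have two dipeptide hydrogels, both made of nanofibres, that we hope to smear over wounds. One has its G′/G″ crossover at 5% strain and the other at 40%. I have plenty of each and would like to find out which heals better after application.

Most people would shear just past the crossover and watch G′ return, but flow doesn't prove that the network was destroyed. Fibrillar gels can rebound from 100% strain yet barely recover from the several hundred that smearing imposes.

Take both gels from 100% to 700% in increments of 100%, shearing for 3 minutes and monitoring at a shared linear strain for 30 each time. Divide recovered G′ by its original value. Confirm both extremes on fresh samples with roughened plates, and rank mainly on severe recovery. That ceiling is tentative, so examine the whole trend.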